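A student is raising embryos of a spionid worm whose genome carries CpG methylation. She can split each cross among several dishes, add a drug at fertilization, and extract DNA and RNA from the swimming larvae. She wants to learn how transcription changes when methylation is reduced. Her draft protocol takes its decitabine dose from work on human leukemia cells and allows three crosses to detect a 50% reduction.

The dose comes from human cells, but it will act on cleaving invertebrate embryos. Cytidine analogs enter DNA and trap methyltransferases. Trapping dilutes methylation over successive replications, but it also damages DNA and can halt those replications. The balance varies unpredictably, even among relatives. In the annelid Owenia, decitabine prevents cleavage, 5-azacytidine derails development without detectable demethylation, and zebularine removes only a few percent. In Nematostella, all three are toxic, yet the non-nucleoside GSK-3484862 removes most methylation without visible harm. The procedure follows from this.

1. Because the best drug cannot be predicted, pilot several together with matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM and GSK-3484862 near 5 µM, which remains unproven in annelids.

2. Because damage alters transcription, score cleavage, gastrulation, survival, size, gut, ciliary band, apical organ and chaetae. Separate arrested or disorganized embryos from patterned but immature larvae.

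3. Because damage can occur without demethylation, run shallow enzymatic methyl sequencing with conversion controls on at least three crosses. Calculate m = methylated CpG calls / all CpG calls. Within each cross, absolute loss is control m minus treated m, and dividing by control m gives relative loss.

4. Because halving may be unattainable, choose the lowest dose giving reproducible loss with gastrulation and body plan intact.

5. If paired losses have mean d and standard deviation s, their standard error is s/√n. For 80% power at two-sided 5% significance, d must span about 2.8 standard errors. Rearranging and adding a small-sample allowance gives n ≈ 8(s/d)² + 2 crosses, or ten when d equals s.

6. Because analogs cause scattered loss, confirm it globally in the main experiment. Individual regions may never reach significance.

7. Because responses can be indirect, check whether responding loci were methylated in controls. Count transposable elements too, separating intergenic copies from those within genes. Attributing changes to demethylation still requires independent evidence, such as genetic disruption.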